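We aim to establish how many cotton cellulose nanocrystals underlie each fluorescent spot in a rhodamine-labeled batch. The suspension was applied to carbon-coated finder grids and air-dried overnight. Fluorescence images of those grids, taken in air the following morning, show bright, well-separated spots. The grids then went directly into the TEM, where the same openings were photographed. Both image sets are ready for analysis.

We will register the images using grid landmarks, fitting rotation, scale and translation, and then count the rods under each spot. Such matching fails when a grid dries between microscopes, because evaporation moves and clusters crystals. That situation calls for depositing them in gelatin. These grids were already dry when their bright fluorescence was recorded and were never rewetted, so any rearrangement preceded both images. Ordinary registration is therefore appropriate, and no embedding is needed. We will check the overlay against landmarks left out of the fit.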